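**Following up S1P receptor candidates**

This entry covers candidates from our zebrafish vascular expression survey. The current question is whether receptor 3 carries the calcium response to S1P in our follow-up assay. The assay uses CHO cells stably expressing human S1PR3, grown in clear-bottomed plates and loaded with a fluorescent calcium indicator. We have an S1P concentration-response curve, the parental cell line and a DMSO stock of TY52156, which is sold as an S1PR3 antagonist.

Use TY52156 according to its listed target. That label becomes misleading when zebrafish embryos are bathed in the drug, where 100 µM appears to act selectively on S1pr1. Embryo work therefore calls for checking which fish receptors' overexpression phenotypes it rescues. This assay uses the human receptor in cultured mammalian cells, so the standard procedure applies.

1. Plate the receptor-expressing and parental cells at equal density. CHO cells can respond to S1P through their own receptors, and the parental wells reveal that background.
2. Move the cells to serum-free medium before the assay. Serum contains S1P, which can desensitize the response.
3. Load the indicator for the same time in all wells, because uneven loading changes the signal.
4. Prepare a TY52156 dilution series around its mammalian potency, for example from 10 nM to 10 µM. A series shows whether inhibition depends on dose. The much higher concentration used in embryo water is unnecessary and risks nonspecific effects.
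5. Preincubate with drug or vehicle for a fixed period, keeping DMSO equal throughout. This lets the antagonist bind and controls for the solvent.
6. Record a baseline, then add enough S1P to give about 80% of the maximal response. Saturating agonist can conceal competitive inhibition.
7. Stimulate separate drug-treated wells with ATP. An intact response through this unrelated pathway shows that the cells can still release calcium.
8. Subtract the baseline from each peak, normalize to vehicle and fit an inhibition curve. Repeat on separate days to check reproducibility.

If TY52156 suppresses the response above parental background while sparing the ATP response, report that the signal depends on human S1PR3. No embryo injections are needed to support that conclusion.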